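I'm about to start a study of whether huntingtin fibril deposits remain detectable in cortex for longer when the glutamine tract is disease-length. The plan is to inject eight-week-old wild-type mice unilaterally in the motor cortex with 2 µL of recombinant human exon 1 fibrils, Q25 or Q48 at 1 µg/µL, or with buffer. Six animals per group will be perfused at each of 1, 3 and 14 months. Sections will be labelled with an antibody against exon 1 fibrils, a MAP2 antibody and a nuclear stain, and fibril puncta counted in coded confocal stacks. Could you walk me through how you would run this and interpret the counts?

I'd run it as planned, and read a slower fall in Q48 counts than in Q25 counts as longer detectability. Match the preparations for fragment size, randomise the injections, and sample the same positions around the needle track with fixed imaging settings and thresholds. Use MAP2 and the nuclear stain to locate deposits, and express puncta per tissue volume, with each mouse as one replicate.

Could the antibody be picking up the mouse's own huntingtin? To mislead us, that protein would have to form fibril-like puncta, but it has only seven glutamines and is normally soluble and diffuse. Any ordinary cross-reaction would also appear in your age-matched buffer animals, so the design already covers it.

Compare each fibril group with buffer at every time point, then test the interaction between tract length and time. If Q48 remains above background at 14 months while Q25 has returned to it, from similar one-month counts, Q48 deposits stay detectable longer. If Q48 starts higher and both fall proportionally, you have more detectable deposit without evidence of slower loss.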